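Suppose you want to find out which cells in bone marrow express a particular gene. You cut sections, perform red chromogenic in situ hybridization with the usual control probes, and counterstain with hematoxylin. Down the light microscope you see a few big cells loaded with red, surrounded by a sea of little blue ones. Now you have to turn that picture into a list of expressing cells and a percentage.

Switch to the TRITC/Cy3 filter and look at that very field again. With a product like RNAscope Red, the stain itself fluoresces. Why bother? Those little cells are nearly all nucleus, and jammed together they bury red dots under dark blue. Your eye finds the megakaryocytes, and you probably undercount everything else.

So take both pictures and lay one over the other. Find your cells in brightfield, but count your dots in fluorescence, skipping any on a shared edge. Be wary of haze or anything that also shines green, because bone and red cells glow on their own. Let the negative probe, photographed identically, set your threshold. You may say "not detected" only when fluorescence falls short and your positive control works.

How much were you missing? The evidence is qualitative and comes from one gene, so work it out for each cell class: fluorescence-only positives divided by all fluorescence positives. Finally, report how many cells are positive separately from how bright they are. The brightest cell need not be the only source.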